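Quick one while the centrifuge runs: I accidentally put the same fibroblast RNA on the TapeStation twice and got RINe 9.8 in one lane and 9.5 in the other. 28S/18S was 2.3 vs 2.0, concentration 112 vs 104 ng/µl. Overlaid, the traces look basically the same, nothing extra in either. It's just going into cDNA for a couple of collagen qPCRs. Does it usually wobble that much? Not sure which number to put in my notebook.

Yes, that much wobble is normal, and your RNA is excellent by either reading. Put both in the notebook, something like "RINe 9.8 and 9.5, same sample run twice, traces match, mean 108 ng/µl", and go ahead with the cDNA.

None of the differences is a concern:

- A RINe gap of 0.3 is ordinary lane-to-lane variation, since small changes in the baseline nudge the score.
- The 28S/18S ratio is noisier because it depends on where the software draws the peak boundaries. Both 2.0 and 2.3 are typical of intact mammalian RNA.
- The concentrations differ by about 7%, which is unsurprising when you're pipetting a microlitre or so.

There's no need for a third run. If a spreadsheet demands a single RINe, enter the mean and note that it came from two lanes.

At 108 ng/µl, 500 ng for the reverse transcription is 4.6 µl. If your other samples were measured by NanoDrop or Qubit, use that method to set the input for this one too, because instruments often disagree by more than your two lanes did.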